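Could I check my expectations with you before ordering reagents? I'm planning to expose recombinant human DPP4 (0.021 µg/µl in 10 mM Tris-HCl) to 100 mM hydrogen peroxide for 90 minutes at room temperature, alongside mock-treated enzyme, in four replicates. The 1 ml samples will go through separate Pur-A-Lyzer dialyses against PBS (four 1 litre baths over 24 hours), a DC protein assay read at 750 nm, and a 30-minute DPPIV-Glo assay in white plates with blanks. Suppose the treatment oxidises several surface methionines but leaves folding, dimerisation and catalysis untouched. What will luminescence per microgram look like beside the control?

It should be essentially the same as the control, within replicate scatter. The light reports aminoluciferin released by DPP4, so methionine oxidation that spares catalysis will be invisible.

Could leftover peroxide dim the luciferase reaction? You start at 100 mM, but each bath offers about a thousandfold dilution, and such a small molecule crosses the membrane readily over several hours. Even at only a hundredfold per bath, four baths leave roughly 1 nM, far too little to disturb either enzyme or the DC assay. Dividing by measured protein takes care of differences in dialysis recovery. With both samples diluted equally into the assay's linear range, expect a treated-to-control ratio near one.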